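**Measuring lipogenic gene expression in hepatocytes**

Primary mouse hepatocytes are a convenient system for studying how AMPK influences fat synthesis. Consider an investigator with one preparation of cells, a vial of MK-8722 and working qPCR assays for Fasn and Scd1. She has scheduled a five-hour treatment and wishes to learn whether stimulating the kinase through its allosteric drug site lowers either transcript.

Use the lowest concentration that gives strong phosphorylation of AMPK's substrates while Thr172 phosphorylation stays near its resting level. For MK-8722, this is likely to be around 1 µM or less.

To locate it, expose the hepatocytes to a series from 0.1 to 10 µM for the full five hours in the intended medium. Run vehicle and phenformin in parallel to represent resting and energy-stressed cells. Judge activation from phospho-ACC and phospho-raptor, and read increasing phospho-Thr172 as a sign of possible stress. Purified-enzyme EC50 values are no substitute, as they can vary a hundredfold or more between assays.

Choosing 10 µM to be certain of activation changes the question being answered. At that level the compound can depress respiration, allowing AMP to accumulate and stimulate AMPK by another route. Any fall in Fasn or Scd1 would then have two possible causes.

These boundaries are known for only a few cell types and short treatments. Confirm that oxygen consumption is preserved at the selected dose, because viable hepatocytes may still have impaired mitochondria.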